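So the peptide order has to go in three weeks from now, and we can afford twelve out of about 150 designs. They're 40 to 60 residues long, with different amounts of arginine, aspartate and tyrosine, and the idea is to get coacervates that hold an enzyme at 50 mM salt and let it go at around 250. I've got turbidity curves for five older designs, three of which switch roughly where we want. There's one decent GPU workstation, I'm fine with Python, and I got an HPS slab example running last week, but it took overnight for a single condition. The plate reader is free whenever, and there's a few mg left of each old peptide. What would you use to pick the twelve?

I'd use a simple sequence score anchored to new measurements on your old peptides. Slabs for 150 designs at two salts would take about 300 nights, and standard HPS can miss this salt switch when its short-range attractions overwhelm electrostatics.

1. In week one, measure all five peptides at about eight salt concentrations from 25 to 500 mM, with and without enzyme. Duplicate 30 µL wells at 1 mg/mL use about 1 mg per peptide.

2. Spin samples at 50 and 250 mM and assay enzyme activity in the supernatant and redissolved pellet, against salt-matched controls. Turbidity alone doesn't establish capture or release.

3. In week two, calculate net charge, arginine and tyrosine fractions, length and charge patterning with localCIDER. Rank by standardized distance to your successful peptides, since five examples won't support a fitted model. Favor net charge opposite to the enzyme's, and be wary of high tyrosine, which can keep droplets intact at high salt.

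4. Pick six close matches, four that bracket them with stronger or weaker interactions, and two different designs as insurance.

If none of the old peptides captures the enzyme, devote more slots to varying net charge. Use the GPU only for tie-breaking, and only if the model separates your successes from your failures. First run one successful peptide at 50 mM, just below its critical temperature, with charges on and off. If the slabs match, a salt scan is unlikely to show anything without a stronger Coulomb term, and I'd skip that calibration on your deadline.

Get the quote now, and match the old counterion, since residual TFA can shift coacervation.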